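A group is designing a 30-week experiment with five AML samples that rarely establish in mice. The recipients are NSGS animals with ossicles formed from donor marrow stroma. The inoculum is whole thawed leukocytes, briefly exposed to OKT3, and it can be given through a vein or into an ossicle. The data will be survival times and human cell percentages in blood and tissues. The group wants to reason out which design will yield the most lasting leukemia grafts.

These data arise from two human populations growing in one mouse. Blasts produce the desired graft, while accompanying T cells can produce graft-versus-host disease. Both carry human CD45. A graft is observed only if it becomes detectable before illness ends the experiment.

The route could therefore matter in two ways. The first is the number of blasts reaching the niche. Here local injection gains little, since intravenous cells colonize ossicles about as well without irradiation. The second is T-cell survival. OKT3 that suffices intravenously can fail locally, possibly because it only coats T cells, which are cleared more readily from blood. That explanation is untested. Vigorous AML seems to hold survivors down, whereas weak AML gives them months to expand.

Local injection thus adds risk for little benefit, so intravenous delivery follows whenever OKT3 is the sole control. The procedure is then as follows.

1. Establish the niche for 4–8 weeks.
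2. Coat leukocytes with 1 µg OKT3 per million for 15–30 minutes, omitting any wash.
3. Infuse 0.4–1.0 million intravenously, including ossicle-free recipients to isolate the niche effect.
4. Track weight and clinical condition, and measure blood human CD45, CD3, CD33, CD34 and CD14 about monthly.
5. Because CD45 combines both populations, score them apart. At least 1% human CD45-positive cells expressing CD33, CD34 or CD14 defines engraftment. At least 1% expressing CD3 defines T-cell expansion and prompts closer observation.
6. Because blood can miss weak grafts, assay each ossicle and the marrow separately at about 30 weeks or a humane endpoint. Verify mutations in sorted blasts, and compare variant allele frequencies across input and replicate mice.

Physically removing T cells removes the objection to local injection. Some samples will fail regardless. The premises rest on little evidence, and results conflict between laboratories, so test them by monitoring CD3 in a pilot with a weak sample.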